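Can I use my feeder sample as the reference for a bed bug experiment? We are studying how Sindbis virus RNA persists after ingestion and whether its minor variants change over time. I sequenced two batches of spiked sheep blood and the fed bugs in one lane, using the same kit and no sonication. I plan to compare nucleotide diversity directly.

Check its substitution spectrum first. A blood batch can add rare G>U calls, probably through oxidation, inflating starting diversity even without sonication.

For all twelve changes X>Y in genome orientation, divide Y bases at consensus X sites by total depth there. Compare both feeders and the bugs at matched depth. If G>U is elevated in a feeder, use an unaffected same-stock batch or sequence the stock instead. Stock is especially informative here, because ingested RNA could retain damage. The evidence is limited to a little mosquito work, so let your spectra decide.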